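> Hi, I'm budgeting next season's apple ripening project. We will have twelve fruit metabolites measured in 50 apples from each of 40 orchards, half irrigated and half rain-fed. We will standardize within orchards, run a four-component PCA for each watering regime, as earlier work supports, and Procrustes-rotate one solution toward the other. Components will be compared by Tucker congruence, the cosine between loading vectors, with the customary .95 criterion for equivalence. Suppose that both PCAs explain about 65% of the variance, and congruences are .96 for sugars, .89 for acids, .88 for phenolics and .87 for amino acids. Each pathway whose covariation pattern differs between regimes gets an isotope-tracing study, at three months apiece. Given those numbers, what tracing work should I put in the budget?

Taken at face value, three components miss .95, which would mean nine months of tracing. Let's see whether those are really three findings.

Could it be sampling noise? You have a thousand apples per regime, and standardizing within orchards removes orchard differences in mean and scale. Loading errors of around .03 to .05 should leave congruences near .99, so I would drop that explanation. That estimate only covers well-separated components, though, and it leaves out the rotation. Could components be exactly shared and still score below .95?

Procrustes minimizes total mismatch, with no reason to keep shared and unshared directions apart. Suppose three equally strong directions are identical between regimes, while the fourth, through biology or unstable estimation, matches at only .60. A rotated axis drawing 30% of its variance from that direction scores .70 plus .30 times .60, or .88. One drawing 10% scores .96. That is almost exactly your table, with three components perfectly shared. These congruences therefore cannot count the altered pathways.

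I would test sharing directly by fitting both regimes together, with four components, and forcing zero, one, two, three and then all four to have identical loadings. A shared component should cost almost no explained variance when constrained, whereas forcing a regime-specific one should produce a clear drop. Shuffling whole orchards between regimes will show how much loss arises by chance. Repeat with five components in case the result depends on where you truncated.

Budget a few days for that analysis, and do not commit the nine months. Release three months of tracing only for each pathway that still needs regime-specific loadings. I expect fewer than three, and there could be none.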